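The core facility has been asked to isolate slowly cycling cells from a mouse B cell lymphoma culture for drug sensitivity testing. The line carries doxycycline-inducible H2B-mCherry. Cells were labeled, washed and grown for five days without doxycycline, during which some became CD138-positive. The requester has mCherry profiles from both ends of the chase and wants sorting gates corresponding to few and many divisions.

1. Run a pilot chase with a spectrally separate division dye. Converting histone brightness into divisions assumes that only dilution matters. In B cells carrying Notch-driven H2B-Venus, dim cells become more frequent with CD138 even within a generation. The mechanism is unknown, and this construct needs its own check.
2. Review the starting profile, because cells that begin dim will later look highly divided. Sort a narrow bright band for the pilot and grow any dim population separately.
3. Within each dye peak, compare the mCherry-low fraction at low, middle and high CD138. An increase warns that the "many divisions" gate would also select differentiated cells, confounding the drug test.
4. Subtract autofluorescence and calculate the expected signal as the starting value divided by 2^n after n divisions. Use only generations predicted to remain detectable. Lower readings suggest additional loss, while higher readings suggest continued expression.
5. Use mCherry gates if the prediction holds across CD138 levels. Otherwise, sort on the division dye and compare drug responses at matched CD138.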